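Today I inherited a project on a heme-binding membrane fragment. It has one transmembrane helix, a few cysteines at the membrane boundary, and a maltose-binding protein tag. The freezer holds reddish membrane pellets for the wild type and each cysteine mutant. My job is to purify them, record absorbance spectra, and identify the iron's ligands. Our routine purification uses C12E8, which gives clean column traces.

Clean traces are tempting, but a detergent can strip away a ligand and leave the heme, making wild type look mutant. I will start with fresh Triton X-100, at 1% for extraction and 0.1% afterward, and measure protein separately. Before assigning anything, I will take the same membranes through dodecyl maltoside at 2%, then 0.2%. If only one preparation shows the two-thiolate bands near 370 and 450 nm, I will compare my mutants in that detergent. Triton's advantage is poorly established, so I need both spectra and will report both.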